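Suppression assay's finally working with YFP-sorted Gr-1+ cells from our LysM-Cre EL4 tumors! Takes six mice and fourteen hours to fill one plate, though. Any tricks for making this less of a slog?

Nice work! First, check whether the YFP gate is discarding most of your cells. LysM-Cre can label only a minority of tumor neutrophils and about half of tumor monocytes. This may not hold in EL4, so gate live CD45+CD11b+Gr-1+ cells in your existing files and see what fraction is YFP+. If it's low, sort on surface markers alone, which could double your yield or better.

You can also shrink the assay. Try 25,000 T cells per well in round-bottom plates, with suppressor ratios of 1:1, 1:2 and 1:4. Triplicates then need only about 130,000 suppressors. A 384-well plate can stretch them further, though you'll need to retitrate the stimulation.

Next, cut sorter time with CD11b magnetic enrichment, since most of what you're running is probably EL4. Sort the enriched fraction into cold medium with serum. If you don't need YFP selection, Gr-1 or Ly6G beads alone may do for routine experiments. Check purity, and remember that Ly6G selection leaves out the monocytic cells, which are often the stronger suppressors.

Digest tumors in parallel for about 20 to 30 minutes, as EL4 comes apart easily. Prepare buffers and any coated plates the day before, and have a colleague isolate and label responders during the sort. A frozen batch of T cells, thawed and rested overnight, also works once validated. Keep the suppressors fresh, because freezing or overnight storage costs viability and activity.

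Since you've only just got it working, compare the new gate, smaller format and enrichment with your current method once, using the same tumor pool. YFP+ and YFP-negative cells may suppress differently. If one or two tumors then suffice, those six mice become several biological replicates.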